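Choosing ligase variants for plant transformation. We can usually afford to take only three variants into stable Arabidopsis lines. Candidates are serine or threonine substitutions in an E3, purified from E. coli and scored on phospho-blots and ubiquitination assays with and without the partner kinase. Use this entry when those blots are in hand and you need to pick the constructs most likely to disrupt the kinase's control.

1. Establish the wild-type baseline before ranking anything. Bacterial kinases may already have phosphorylated and activated it, making it look as unresponsive as a true site mutant. Support for this is slim, so check your own preparations. An unmodified intact mass lets you skip stripping.
2. Save untreated protein, then strip wild type and variants with titrated lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C. This frees occupied sites. Include mocks to reveal handling losses.
3. Repurify, because residual phosphatase would undo the next step. Avoid heat and EDTA, which harm zinc-binding ligases.
4. Rephosphorylate a portion, alongside a kinase-dead control. Recovery distinguishes phosphate loss from damage.
5. Compare tag-normalized phospho-signal and activity at equal protein across all treatments. Proceed if wild type loses and regains both, since the ranking depends on that response.
6. Choose variants that resemble stripped wild type but recover poorly with kinase. Check their folding, because a broken protein also fails to recover.
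7. Confirm the sites by mass spectrometry before transforming, since lines take months. The plants will then test regulation in vivo.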